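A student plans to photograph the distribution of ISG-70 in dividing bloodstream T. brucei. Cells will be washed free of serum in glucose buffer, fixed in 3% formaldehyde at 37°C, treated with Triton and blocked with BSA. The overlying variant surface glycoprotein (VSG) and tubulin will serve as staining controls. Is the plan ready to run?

Background from serum is a common concern, but the wash removes it. The weakness lies in immobilizing a thick layer above the molecule being sought. Antibodies register only accessible sites, so a shielded protein is underreported. Sugars on the lipid carrier ApoE possibly act this way, weakening one antibody's blot signal until they are digested off.

With VSG as the shield, the student would see no ISG-70, while both controls would stain and seem to vouch for the result.

The fixation must therefore change. At 37°C, formaldehyde abolishes ISG-70 staining, probably by joining the coat into a lid that Triton cannot lift. Chill the live cells with five volumes of ice-cold PBS containing 10 mM glucose and 40 mM sucrose. Pellet and wash at 4°C, resuspend cold, and mix with an equal volume of ice-cold 6% paraformaldehyde for 10 minutes at 0°C.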